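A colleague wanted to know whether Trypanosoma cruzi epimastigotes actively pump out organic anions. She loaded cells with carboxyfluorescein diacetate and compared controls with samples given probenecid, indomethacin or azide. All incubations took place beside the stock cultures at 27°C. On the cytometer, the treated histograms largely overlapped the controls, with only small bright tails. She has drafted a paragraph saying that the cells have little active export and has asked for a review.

That paragraph could declare a working transport system absent. Epimastigotes grow well at 27°C, but these treatments may shift only a small minority of cells there, while shifting roughly a third to a half at 37°C. Warm controls probably lose dye faster, although loading may also change. The essential correction is to repeat the assay at 37°C, keeping a parallel 27°C arm to represent the insect.

1. Prepare one million cells per tube, with matched controls at both temperatures.
2. Pretreat the energy-depletion tubes for 60 minutes with 40 mM azide or 1 mM iodoacetic acid in glucose-free PBS. Keep them and their controls in PBS throughout.
3. Use RPMI for the transport inhibitors and their vehicles. Titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, the most ABCC-selective of the three. Halving the first two can hide inhibition, while 900 µM indomethacin or 300 µM MK-571 can be toxic over a day.
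4. Load with 5 µM carboxyfluorescein diacetate for 30 minutes at the assay temperature, with inhibitor or vehicle. Set an aliquot on ice.
5. Spin at 1,000 × g for 10 minutes. Resuspend in prewarmed, dye-free medium with the same transport inhibitor, and incubate for 30 minutes at the assay temperature.
6. Spin again, resuspend in cold PBS and hold on ice until acquisition.
7. Gate at each matched control's 95th percentile and subtract its positive percentage. Using medians, divide treated by control for the inhibition index, and post-loading by post-efflux for the efflux index.
8. Check viability for every treatment at 37°C, and examine the iced aliquots for loading differences.
9. Compare media with and without glucose. A higher efflux index with glucose supports energy dependence.

This guidance rests on one strain, and warming does not help every dye or treatment, so she should inspect both arms. A clear response would support ABCC-like activity without identifying the transporter.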